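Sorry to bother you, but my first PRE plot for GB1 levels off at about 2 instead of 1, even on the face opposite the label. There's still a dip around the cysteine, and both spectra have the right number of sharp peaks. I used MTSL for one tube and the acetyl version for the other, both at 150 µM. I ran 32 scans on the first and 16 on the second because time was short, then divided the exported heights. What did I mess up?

You almost certainly just missed the correction for the number of scans, and your data should be fine. Signal adds up in proportion to scans, so 32 scans give twice the height of 16. Divide all your MTSL/control ratios by 2 and the plateau should sit near 1, with the dip around the cysteine showing the real PRE. The square root of 2 applies to noise and signal-to-noise, so don't use it to scale the heights.

There is no need to rerun anything. For error bars, measure the noise in each spectrum separately, and halve the MTSL noise along with its heights before propagating the errors.

If the corrected plateau is still a little off, the likeliest reason is a small concentration difference between the tubes. Check also that the receiver gain, processing and export scaling matched. You can then normalise to the median ratio of the residues furthest from the label, but do so cautiously, because GB1 is small enough that even its far face can feel a weak PRE.

Next time, copy the whole parameter set from one tube to the other. Saving scans on the control is reasonable when time is short, since its peaks are stronger. Just divide each height by its scan count before taking the ratio.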